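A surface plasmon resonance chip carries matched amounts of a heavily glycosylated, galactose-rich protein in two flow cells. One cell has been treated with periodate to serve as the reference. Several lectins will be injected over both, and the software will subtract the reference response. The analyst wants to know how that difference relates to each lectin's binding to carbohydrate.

Reference subtraction usually equates this difference with glycan binding, wrongly assuming complete destruction. For one lectin, write native response as T + aI + B. T comes from vulnerable sugars, I from fully accessible residues lacking vicinal diols, a is their accessible fraction, and B is background. Oxidation gives sT + a′I + B, where s is the surviving fraction and a′ the new accessibility.

The difference is (1 − s)T − (a′ − a)I. One lectin can therefore lose binding while another gains. Increased accessibility remains hypothetical, so titrate periodate, reference both cells against a nonbinding surface, and check each lectin by sugar competition.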